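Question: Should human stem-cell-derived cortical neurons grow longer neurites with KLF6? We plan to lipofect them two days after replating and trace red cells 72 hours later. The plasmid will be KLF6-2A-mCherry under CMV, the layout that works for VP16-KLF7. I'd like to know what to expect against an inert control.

Best answer: You're carrying a labelling scheme from one protein over to its relative, and kinship doesn't ensure that function survives the move. When it doesn't, the cells may still light up, so a construct's shortcoming passes for biology. Here, a flat result could be mistaken for a species difference.

I'd suspect a muted response, though that's unproven in human cells. In rat cortical neurons, KLF6 can lose most of its growth effect when followed by 2A-mCherry, for no established reason, even though VP16-KLF7 works that way.

Use untagged KLF6 with its stop codon, and label with a separate EGFP plasmid at one part to four parts test or control DNA. Keep the totals equal, and immunostain to check co-expression in your cells. To settle whether linkage matters, include your planned construct and calculate (linked − control)/(untagged − control) from mean lengths. Adopt it only if untagged KLF6 clearly works and that ratio is close to one.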